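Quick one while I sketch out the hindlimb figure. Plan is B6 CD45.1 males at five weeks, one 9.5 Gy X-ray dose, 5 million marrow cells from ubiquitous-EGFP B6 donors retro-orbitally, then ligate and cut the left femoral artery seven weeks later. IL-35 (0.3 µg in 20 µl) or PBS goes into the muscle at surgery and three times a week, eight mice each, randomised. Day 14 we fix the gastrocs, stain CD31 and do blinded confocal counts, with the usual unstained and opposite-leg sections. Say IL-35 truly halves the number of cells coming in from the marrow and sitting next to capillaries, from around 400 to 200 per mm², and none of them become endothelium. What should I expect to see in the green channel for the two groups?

The green channel reports donor origin, so the first consideration is how much of the incoming population carries EGFP. Seven weeks after 9.5 Gy and five million congenic marrow cells, circulating myeloid cells should be roughly 90% donor or better. Surviving host cells would trim both counts by a similar proportion, preserving the ratio. Fixing before sectioning retains the soluble EGFP.

Donor cells that settled in the muscle before surgery could add a baseline to both groups. It would take about 200 per mm² to turn a halving into a one-third reduction, whereas uninjured muscle should hold roughly tens per mm². The opposite leg gives an estimate of this baseline.

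Injured muscle also contains autofluorescent debris, and an occasional regenerating fibre may turn green through fusion with a donor cell. To obscure the difference, these would have to be mistaken for small, bright cells by the hundred per mm². Their size, shape and generally weaker signal make that unlikely on confocal sections.

The expected picture is therefore scattered green interstitial cells beside CD31-positive capillaries, at close to 400 per mm² with PBS and 200 per mm² with IL-35, with similar brightness per cell. Some will hug vessels closely enough to look double-positive in projections, but individual optical planes should place them outside the endothelial lining. The figure should show about half as many perivascular green cells with IL-35, and no green endothelium in either group.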